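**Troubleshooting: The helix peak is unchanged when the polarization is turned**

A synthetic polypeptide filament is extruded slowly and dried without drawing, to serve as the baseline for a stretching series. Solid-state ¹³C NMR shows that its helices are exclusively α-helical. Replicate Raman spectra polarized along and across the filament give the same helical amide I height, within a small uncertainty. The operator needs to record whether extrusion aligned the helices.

Take the result at face value. Equal amide I heights can mislead when aligned α- and 3₁-helices share a fiber and offset each other. That possibility is what calls for checking 1266, 1241 and 1416 cm⁻¹ in silks. Here, NMR finds only α-helices, so there is no opposing contribution, and axial alignment would make the parallel peak distinctly taller.

Calculate P = (I∥ − I⊥)/(I∥ + I⊥) for amide I as usual and quote the replicate uncertainty. Record "no detectable axial alignment, consistent with random orientation," and begin the stretching series.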